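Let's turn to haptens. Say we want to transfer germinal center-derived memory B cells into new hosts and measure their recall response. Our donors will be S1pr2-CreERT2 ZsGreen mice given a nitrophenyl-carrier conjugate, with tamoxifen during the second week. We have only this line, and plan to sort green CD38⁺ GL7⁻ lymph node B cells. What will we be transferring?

We have to find out, because this driver labels activated B cells too. With protein antigens, up to half or so of labeled memory shows little recent division and may originate outside germinal centers. Labs' results conflict, and haptens remain unsettled, so stain your donors. If labeled memory is mainly switched or CD80⁺ PD-L2⁺, and labeled CD38⁺ GL7⁺ IgD⁺ cells are rare, green is probably sufficient. If not, sequence the labeled IgD⁺ memory. Should many antibodies be close to germline, first try transferring green IgM⁻ IgD⁻ memory, and state your recall findings for switched cells only.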